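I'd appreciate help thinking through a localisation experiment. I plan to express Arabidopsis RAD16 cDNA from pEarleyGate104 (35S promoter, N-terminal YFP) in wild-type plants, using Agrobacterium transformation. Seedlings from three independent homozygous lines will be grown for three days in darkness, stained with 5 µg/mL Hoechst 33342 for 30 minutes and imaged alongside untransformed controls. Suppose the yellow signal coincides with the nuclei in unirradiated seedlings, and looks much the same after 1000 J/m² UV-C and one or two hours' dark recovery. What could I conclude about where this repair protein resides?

You could conclude that YFP-RAD16 is nuclear in dark-grown seedlings without UV treatment, with no obvious redistribution one or two hours after UV-C.

Overlap with Hoechst identifies the compartment, untransformed seedlings account for autofluorescence, and three lines make an insertion effect unlikely. Could the tag have impaired the protein? To mislead you about location, it would have to send RAD16 into nuclei artificially. YFP has no nuclear targeting signal, and the fusion is too large to diffuse in readily. Misfolding would more likely give cytoplasmic signal, aggregates or degradation. Nuclear accumulation therefore points to RAD16's own targeting, which fits a repair protein stationed near DNA before damage occurs.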